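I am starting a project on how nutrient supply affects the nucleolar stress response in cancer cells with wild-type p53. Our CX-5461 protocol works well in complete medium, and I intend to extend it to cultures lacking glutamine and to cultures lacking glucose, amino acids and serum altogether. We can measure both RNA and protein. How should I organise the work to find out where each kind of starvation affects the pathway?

First establish what dose works in the deprived medium. In cells lacking glutamine, 1 µM CX-5461 can leave pre-rRNA and p53 at roughly vehicle levels. That resembles broken signalling, although the initiating stress may never have occurred. Translation of uL5 and uL18 persists, and about 10 µM can bring back both responses.

1. Culture cells for about 16 hours with 4 mM glutamine or none. Keep total starvation as a separate arm.

2. Treat each arm for eight hours with vehicle, 1 µM or 10 µM, plus intermediate doses where possible. If the glutamine-free arm can have only one dose, make it 10 µM.

3. Assay p53 together with pre-rRNA, using RT-qPCR for the 5′ external transcribed spacer. Express results relative to each arm's own vehicle, and select the lowest concentration that lowers the RNA and raises the protein.

4. Interpret the pair. Two unchanged readouts suggest an ineffective dose, whereas an RNA fall alone justifies downstream work. Expect the latter at 10 µM in total starvation, probably because translation is suppressed. Do not refeed before harvest, since glutamine can then induce p53. Use an MDM2 inhibitor as the positive control in glutamine-free cells.

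5. Label nascent RNA to check transcription. Abundance equals synthesis rate multiplied by lifetime, and total starvation roughly doubles or triples that lifetime. To measure decay, add 20 µM actinomycin D, sample over an hour and fit ln(abundance) against time. A slope of −k gives a half-life of ln(2)/k.

6. Identify the source of any p53 rise, since CX-5461 acts on topoisomerase II too. Measure γH2AX, see whether uL5/uL18 knockdown abolishes induction, and compare BMH-21 after its own titration.

The rescue is known from cultured colorectal cancer cells, so tenfold is only a starting guess. Titrate afresh for another line, another drug or dialysed serum, and do not assume it carries over to animals.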